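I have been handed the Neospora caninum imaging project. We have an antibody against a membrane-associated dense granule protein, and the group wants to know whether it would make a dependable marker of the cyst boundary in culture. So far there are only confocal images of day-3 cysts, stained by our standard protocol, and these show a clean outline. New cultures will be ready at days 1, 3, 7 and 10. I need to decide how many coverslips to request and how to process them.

A stained cyst shows only what survived the detergent and could be reached by the probe, and both can change with age. In Toxoplasma, even 0.01% saponin kept in the buffers can strip GRA5 from mature cysts. A brief exposure preserves it but leaves day-1 to day-3 walls unstained by Dolichos lectin (DBA). One protocol could therefore make me reject a good marker.

I will request three coverslips per age, fix them in 4% paraformaldehyde for 10 minutes, and quench with 0.1 M glycine.

The first matters most. It gets 0.01% saponin once for 10 minutes, then no detergent in any wash, block, antibody or lectin solution. The second gets 0.01% saponin in blocking buffer for 30 minutes at room temperature and throughout staining, to reach young walls. The third is handled like the second with 0.2% Triton X-100 instead. That is my extraction control and my best chance at day-1 walls, though it may weaken even young rims.

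I will find cysts by transmitted light and confirm them with a bradyzoite marker, since choosing by DBA could miss young pulsed ones. For each age and treatment, I will divide cysts with peripheral signal by cysts imaged. Where DBA shows, I will mask the widest plane, measure concentric one-pixel layers, subtract background and scale each channel to its maximum. A peak at or just outside the DBA peak suggests wall or membrane, which confocal imaging cannot cleanly distinguish.

A rim that survives only the pulse points to extraction. Interior spots might be displaced or newly accessible protein, and a dark interior after the pulse does not prove absence. Granules inside bradyzoites may stay hidden regardless.

This reasoning rests on one Toxoplasma strain in fibroblasts and may not carry over, so I will pilot days 1 and 10 first.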